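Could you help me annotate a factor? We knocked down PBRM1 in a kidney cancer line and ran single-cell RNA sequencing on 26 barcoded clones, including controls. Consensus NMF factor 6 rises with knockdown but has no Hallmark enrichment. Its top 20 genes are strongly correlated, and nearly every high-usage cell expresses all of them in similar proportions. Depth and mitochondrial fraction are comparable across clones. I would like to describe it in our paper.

Most people would start by reading the top genes and treating them as a shared expression program, and that is right here.

An unannotated factor needs more caution when its genes are weakly coexpressed. NMF may then have collected cells that each switch on a different subset, producing an axis of variability whose genes can change between lines. That possibility calls for testing cell similarity and clone dispersion against shuffled-data factors, with independent support. Your high-usage cells express the same genes together, so that explanation does not fit. Hallmark simply covers a limited part of biology.

Search broader collections, including transcription factor targets, and check whether the genes sit together on a chromosome, which could indicate a copy-number change. Compare median usage between knockdown and control clones, treating clones as the replicates. Confirm a few leading genes with a second knockdown reagent, and score the signature in an independent experiment.

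You can then describe it as a coordinated program associated with PBRM1 knockdown and name it after its leading genes.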